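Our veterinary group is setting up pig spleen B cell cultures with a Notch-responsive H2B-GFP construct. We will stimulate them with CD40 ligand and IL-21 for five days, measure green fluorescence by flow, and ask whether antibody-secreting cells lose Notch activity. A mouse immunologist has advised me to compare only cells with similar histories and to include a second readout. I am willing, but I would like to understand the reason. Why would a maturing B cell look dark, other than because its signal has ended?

The cause is unsettled, but the pattern in mouse B cells with an H2B-Venus Notch reporter is clear. In LPS culture, cells further along plasma cell differentiation are more often dim at equal division number. About half of fresh marginal zone B cells are also dim despite high levels of the Notch target Hes1.

A long-lived histone fusion roughly halves at each division without new synthesis, but that alone cannot explain a difference between equally divided cells. Differentiation may remove the protein through chromatin reorganization or faster degradation. Alternatively, dim founders may differentiate more readily, or differentiating cells may stop making reporter while their neighbors continue.

Your species and construct lie outside that evidence, so assume neither that the reporter is faithful nor that it fails. I would proceed as follows.

1. Label the starting cells with a far-red division dye, so that you can count generations.
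2. At harvest, stain for viability and for plasma cell differentiation, using markers that work in pigs.
3. Within each dye peak, compare the GFP-low percentage across stages. This shows whether dimness accompanies differentiation, whatever the cause, although it does not correct the reading.
4. Compare culture conditions only within the same generation and stage.
5. Measure Hes1 in bright and dim fractions with a pig-reactive antibody. Start from the mouse procedure: 2% paraformaldehyde for 10 minutes at room temperature, ice-cold 100% methanol for 10 minutes, and staining for 1 hour at room temperature. High Hes1 reveals target expression that GFP misses, without proving ongoing signaling, since other pathways also regulate it.

To pursue the cause, you could culture a narrowly sorted bright population and compare its differentiated progeny with F0/2^n, where F0 is starting fluorescence and n is division number. Subtract background from both readings. Values below the prediction suggest loss beyond dilution.

Your present question does not need that sort. Put the dye, stage markers and Hes1 into the first run, and describe secreting cells as having lost Notch activity only where Hes1 falls along with GFP.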